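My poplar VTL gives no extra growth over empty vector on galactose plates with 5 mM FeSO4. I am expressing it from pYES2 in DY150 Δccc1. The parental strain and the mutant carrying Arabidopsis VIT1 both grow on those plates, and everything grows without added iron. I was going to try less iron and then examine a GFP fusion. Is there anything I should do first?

Go ahead as planned. A change of host comes first when a VTL fails in BY4741, since that background can hide rescue that DY150 reveals. You already used DY150, and your controls behave properly, so that concern does not apply.

Run a range of lower iron concentrations, comparing your construct with empty vector wherever the latter is still inhibited. Use the fusion to check accumulation and localisation. If rescue remains absent, report no complementation in DY150 under those conditions, while leaving open that the protein transports iron in poplar.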